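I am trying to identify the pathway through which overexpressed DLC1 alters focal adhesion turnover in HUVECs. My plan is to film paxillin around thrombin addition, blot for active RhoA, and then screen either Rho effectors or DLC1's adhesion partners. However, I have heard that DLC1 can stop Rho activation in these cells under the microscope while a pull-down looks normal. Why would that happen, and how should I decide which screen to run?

What you heard is right. Overexpressed DLC1 blocks thrombin-induced Rho activation at the HUVEC basal membrane, while whole-culture lysate still shows efficient RhoA activation. The block needs GAP activity. It does not need adhesion targeting, because the isolated cytoplasmic GAP domain produces it too.

The reason for the mismatch is not settled. Most likely, DLC1 works locally and active Rho from the rest of the cell dominates the lysate. Alternatively, it may suppress Rho throughout the expressing cells you choose to image, while dim or negative neighbours fill the blot. The first three steps below apply in either case.

1. Prepare control, wild-type DLC1 and GAP-dead R677E cells, each with low levels of the active-Rho sensor dT-2xrGBD. Include vehicle additions and an inert membrane marker to reveal changes unrelated to Rho.
2. Image expressing cells by total internal reflection fluorescence (TIRF) at 10-second intervals, for 3 minutes before thrombin and 12 minutes after it.
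3. Follow each cell's footprint, normalize its intensity to its own baseline, and compare at 2 minutes. Controls gain roughly half again, whereas wild-type DLC1 prevents the rise.
4. Count the expressing cells. If many are dim or negative, sort or select the culture.
5. Run TIRF and the pull-down on matched cultures at the same time after thrombin. If the blot now detects inhibition, it is adequate for enriched cells.
6. If only TIRF detects it, stay with TIRF. Reserve the term basal-specific until confocal imaging shows that other membranes still recruit the sensor.

Thrombin still enlarges adhesions in these cells, so adhesion growth cannot tell you whether basal Rho was activated. Film paxillin with the same three constructs. If wild-type DLC1 changes turnover and similarly expressed R677E does not, start with the Rho effector screen. If both change it alike, start with the binding partners.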